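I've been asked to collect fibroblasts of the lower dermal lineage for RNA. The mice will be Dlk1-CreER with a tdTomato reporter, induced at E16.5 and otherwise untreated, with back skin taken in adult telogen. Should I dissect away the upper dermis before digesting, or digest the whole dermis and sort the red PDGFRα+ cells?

With the second route, one label vouches for every cell. That goes wrong when a label extends beyond the population it is named for, because the extra cells get pooled with the wanted ones. Efficient Lrig1-CreER induction at E16.5 would raise just that problem: supposedly upper dermal, it also marks reticular fibroblasts, plenty of sheath cells and a few Sca1+ cells in the fat.

For dissection to help me, though, there would have to be red cells in the layer I cut off. My driver is Dlk1, and its E16.5 trace is expected to stay in the lower dermis of unperturbed adult telogen skin. Those are my conditions. Trimming would only cost time and cells, so I'll digest the whole dermis and sort live, single, tdTomato+ PDGFRα+ cells.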